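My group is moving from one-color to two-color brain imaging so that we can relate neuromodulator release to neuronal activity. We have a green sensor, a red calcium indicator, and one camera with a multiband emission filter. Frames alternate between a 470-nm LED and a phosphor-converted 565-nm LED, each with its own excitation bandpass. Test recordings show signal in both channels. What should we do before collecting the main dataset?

Add a 450-nm longpass filter to the 565-nm light path. Such LEDs give off some light near 425 nm, and even a narrow bandpass may fail to stop it. Although the green sensor barely absorbs at 565 nm, it can absorb this violet light and shine through your multiband filter, diluting calcium responses and mimicking coupling.

How much this matters is not well established, so compare the full LED and filter spectra and view a green-only preparation with and without the longpass. An excess drop in the red frames, beyond transmission loss, means your test recordings need replacing.

Blue excitation of the red indicator will remain. Image both purified proteins and buffer at several ratios of off-peak to on-peak energy, where energy is power × exposure. The slope of blank-subtracted off-peak against on-peak fluorescence at your ratio gives C. If contamination is appreciable, calculate F470 − C(red) × F565 before ΔF/F. Try neighboring values of C, reading a negative zero-lag dip in cross-correlation as likely overcorrection, but do not try to erase all correlation.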